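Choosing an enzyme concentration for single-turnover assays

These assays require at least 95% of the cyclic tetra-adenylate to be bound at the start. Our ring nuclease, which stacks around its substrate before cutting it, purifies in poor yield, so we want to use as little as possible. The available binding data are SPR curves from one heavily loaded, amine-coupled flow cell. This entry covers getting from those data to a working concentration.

Remeasure KD on sparser surfaces before calculating anything. Crowded subunits assemble and cleave, and departing products mimic dissociation, potentially inflating KD tenfold or more.

1. Couple six twofold enzyme dilutions, starting at 1 µM, to separate neighbours.
2. Plot fitted KD against immobilised RU and take the low-density plateau, where turnover contributes least.
3. Check that a non-cleavable analogue agrees on every surface, because it reports binding alone.
4. Provide free binding sites at 19 × KD or more, which gives 95% binding. Confirm that extra enzyme no longer speeds cleavage, since assembly also matters.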